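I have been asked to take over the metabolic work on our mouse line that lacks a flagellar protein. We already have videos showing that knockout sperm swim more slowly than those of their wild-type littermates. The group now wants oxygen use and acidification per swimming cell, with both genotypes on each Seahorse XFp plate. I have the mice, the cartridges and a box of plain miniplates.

I could coat the plates and stick down a million sperm per well, but that would restrain the very movement we care about. Simply skipping the coating won't do either. The probe closes off 2 µl out of 200 µl, so I would be reading only 10,000 cells.

I therefore need about 8 × 10⁶ per well. I'll dispense 80 µl at 100 × 10⁶/ml, pellet briefly, and resuspend in 200 µl of assay medium. That density makes me nervous about hypoxia, but two minutes of mixing and one of waiting should replenish what each three-minute reading uses. I can expect roughly 50 minutes of steady rates and will average cycles three to six.

This load isn't established for our line, so I'll inspect the raw oxygen and mix longer or use fewer cells if it fails to recover.

Afterward I'll mix every well, count 10 µl, and divide each rate by (sperm per µl × 2 µl). I must also look for settling, since sluggish mutants collecting at the bottom would appear falsely active.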